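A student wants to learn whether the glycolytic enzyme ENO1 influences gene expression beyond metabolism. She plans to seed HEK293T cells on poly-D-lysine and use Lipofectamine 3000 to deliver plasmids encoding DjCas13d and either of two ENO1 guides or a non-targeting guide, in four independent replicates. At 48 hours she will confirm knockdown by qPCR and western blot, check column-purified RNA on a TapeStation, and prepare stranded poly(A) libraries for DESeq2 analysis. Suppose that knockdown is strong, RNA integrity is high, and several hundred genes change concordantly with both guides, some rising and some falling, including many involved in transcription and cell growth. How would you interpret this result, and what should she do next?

Agreement between two guides makes sequence-specific off-targeting an unlikely explanation, and the non-targeting guide controls for transfection and Cas13 expression. Neither comparison, however, controls for what happens once the nuclease finds its target. Activated Cas13 can cleave bystander RNAs, and this tends to increase with target abundance. ENO1 is a very abundant transcript, and plasmid delivery to HEK293T cells produces plenty of enzyme. Both guides could therefore cause the same collateral damage while the non-targeting control stays inactive. DjCas13d may be less prone to this than some relatives, but that cannot be assumed to hold for such a target. Results on its collateral activity against abundant transcripts differ between labs.

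High RNA integrity argues against wholesale degradation, but it mainly reflects ribosomal RNA and can miss moderate messenger RNA loss. Nor do rising genes exclude collateral activity. Stress responses induce transcripts, and DESeq2 normalisation makes relatively spared RNAs appear to increase. Changes in transcription and growth genes fit that explanation well.

Even if the changes do result from ENO1 loss, they need not reflect a function beyond metabolism. Restricting glycolysis can alter energy sensing, growth and transcription within 48 hours. Other enolases may buffer this, but flux has not been measured. The guides may also deplete MBP-1, a shorter ENO1 product implicated in MYC repression.

The result is best read as a response to targeting ENO1 with Cas13, with a substantial risk of collateral effects and no firm evidence yet of a non-metabolic role. She should first reproduce comparable protein depletion without Cas13, for example by CRISPR interference, and see which changes persist. For those that do, she should compare rescue by wild-type and catalytically inactive ENO1 at similar levels. Rescue by both would support a non-catalytic role, whereas rescue by wild type alone would favour metabolism. It is quite certain that the present data cannot separate these explanations, though how much is artefact remains open.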